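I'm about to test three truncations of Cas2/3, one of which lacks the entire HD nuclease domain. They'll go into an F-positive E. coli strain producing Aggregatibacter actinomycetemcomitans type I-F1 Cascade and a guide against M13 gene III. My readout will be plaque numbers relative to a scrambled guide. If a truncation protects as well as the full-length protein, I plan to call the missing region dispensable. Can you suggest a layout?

You could end up calling the nuclease domain dispensable when that construct does nothing at all. Target binding by this Cascade is enough to suppress M13 plaques. Scrambling the guide removes that protection together with degradation, so your control would look reassuring either way.

Lay the experiment out as a transformation assay with five strains. All express the same Cascade and guide, and they carry either full-length Cas2/3, one of the three truncations, or empty vector. Use one host and one induction condition.

Put your gene III protospacer and its PAM into pUC19. Transform each strain in triplicate with that plasmid and, in parallel, with plain pUC19. Express yields as colonies per microgram, then divide the plain plasmid's yield by the target's.

The empty-vector strain is your key reference, because Cascade alone also cuts down target transformants appreciably. Full-length protein must exceed it by clearly more than replicates vary. Within that window, call a region dispensable if its deletion matches full length, contributory if it falls between, and required for detectable function if it drops to the empty-vector level.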